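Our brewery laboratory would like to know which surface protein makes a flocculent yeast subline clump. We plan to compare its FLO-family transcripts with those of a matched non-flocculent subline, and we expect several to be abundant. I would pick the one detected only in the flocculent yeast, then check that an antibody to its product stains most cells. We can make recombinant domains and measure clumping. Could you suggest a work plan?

Choosing the exclusive transcript and confirming by staining shows that a protein accompanies clumping, but leaves its function untested. In malaria parasite rosetting, antibodies to an exclusive variant can stain nearly all mature infected cells while the adhesin is another variant, also transcribed weakly in non-rosetting parasites. That is known from one cultured Plasmodium falciparum line and is not established for yeast, so check function in your own strain.

Keep every abundant, enriched candidate, including those detectable in the non-flocculent subline. Make each one's predicted binding domain and raise IgG against it. Measure binding to yeast cells by flow cytometry, with known binding and non-binding domains as controls. Then titrate the antibodies side by side for disruption of clumps, including irrelevant and non-immune IgG. These assays are worth trying in yeast, but you will need to establish working conditions with your controls.

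Retain any binder even if its antibody does not block. Set aside a candidate that fails both tests when another passes, and assign the adhesin most firmly where binding and disruption agree.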